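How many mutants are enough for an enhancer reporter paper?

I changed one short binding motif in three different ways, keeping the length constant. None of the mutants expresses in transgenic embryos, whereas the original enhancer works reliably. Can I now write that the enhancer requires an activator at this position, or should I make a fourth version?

Best answer: Make your next construct a deletion of the site plus its neighborhood. Any number of substitutions could share a local defect that shuts down the entire enhancer. If deletion also lowers expression, your interpretation gains support.

If it doesn't, flip 50–80 bp spanning the site, with and without your mutation. When both express, local disruption is favored, though evidence for this test remains limited. Alternatively, you may have deleted an activator and a repressor together. So before discarding your activator, particularly if flipping fails, mutate nearby sites individually and combined with your substitution. Increased or rescued expression points to a repressor.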